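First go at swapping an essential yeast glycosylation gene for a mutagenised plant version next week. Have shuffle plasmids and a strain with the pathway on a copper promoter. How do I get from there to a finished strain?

Assuming S. cerevisiae, I'd select by 5-FOA shuffle, then integrate the winner at the native locus.

- Introduce the yeast gene on a URA3 CEN plasmid, then delete the chromosomal copy with kanMX. Confirm both junctions and failure to grow on 5-FOA.
- Pilot empty vector, the yeast gene and unmutated plant cDNA on a LEU2 CEN plasmid. If the plant gene already rescues, you'll need tougher conditions to select improvements.
- Transform the library by lithium acetate, aiming for three to ten times its diversity. Select without leucine but with uracil, allowing loss of the cover plasmid.
- Replica plate onto 1 g/l 5-FOA with uracil, keeping the pH below about 4.5. Allow three to five days at 30 °C.
- Recover, sequence and reshuffle the plasmids in fresh cells. Check by PCR that the yeast gene is gone, since ura3 mutations also give resistance.
- Integrate the best allele with Cas9 in the covered strain, shuffle again, sequence, and freeze two independent isolates. Check growth at 37 °C and, for N-glycosylation, CPY mobility.

Assuming CUP1, pilot 0 to 100 µM copper sulfate, remembering that standard medium contains enough copper for leaky expression. If the finished strain needs the native pathway promoter, shuffle every hit in that background before choosing one, because rescue can depend on flux. In particular, if copper controls pathway entry and a block at your step kills by trapping intermediates, weak variants might pass only in the copper strain, even if its glycosylation looks nearly normal with the yeast gene. If 5-FOA proves troublesome, integrate in a diploid and dissect tetrads.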